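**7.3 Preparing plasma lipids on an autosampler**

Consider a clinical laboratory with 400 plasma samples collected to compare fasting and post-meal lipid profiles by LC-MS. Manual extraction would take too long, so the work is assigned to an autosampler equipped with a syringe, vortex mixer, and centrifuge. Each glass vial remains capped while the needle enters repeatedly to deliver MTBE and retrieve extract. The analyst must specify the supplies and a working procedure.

Close the extraction vials with discs made only of PTFE, and pierce them with a conical, side-port needle (point style 5).

The familiar PTFE/silicone septum is attractive because it reseals and presents an inert surface. That surface fractures under repeated piercing, however, and mixing then rinses the exposed silicone with MTBE. The resulting polysiloxanes can suppress ionization and occupy scans meant for lipids. With solid PTFE, expect these peaks to fall to around a hundredth of their intensity or less. A red rubber backing is only a partial remedy, and pre-slit septa probably offer none.

The needle matters because a blunt tip occasionally cuts a plug from the disc, fouling the sample or blocking the syringe. Even a conical tip can block if it opens at the bottom.

Pierced PTFE stays open, so hold queued vials at about 4°C and work through them promptly. Add labeled internal standards at the outset, and make 25 µL of plasma up to 800 µL in 50% methanol in a 2 mL vial. Add 750 µL of MTBE, vortex, centrifuge, and remove about 520 µL from the top layer. Extract again with 600 µL of MTBE, removing about 860 µL. Omitting this round sacrifices phospholipids and lysophospholipids. Use pure MTBE, since mixtures with methanol and water can separate on standing. Match the withdrawals to the actual layers, leaving a final 100 µL or so of organic phase to keep clear of the interface.

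The size of the improvement is not well established across instruments and suppliers. Test it by giving blanks the complete piercing and mixing sequence and comparing peaks separated by 74.019 Da. Look for fragments and leaks, measure mass loss over the longest queue time, and then determine recovery, linearity, precision, and carryover.

PTFE/silicone remains appropriate for ordinary injection vials, where solvent does not wash a punctured septum. Pierced discs should not be assumed fit for storage.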